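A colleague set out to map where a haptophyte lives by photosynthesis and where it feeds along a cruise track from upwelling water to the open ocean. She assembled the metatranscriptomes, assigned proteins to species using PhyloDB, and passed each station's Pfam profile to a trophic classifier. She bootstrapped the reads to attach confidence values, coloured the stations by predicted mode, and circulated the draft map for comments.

The map needs a second binning before its colours can be interpreted. Bootstrapping measures sampling noise, but every resample passes through the same reference. If that reference lacks some of the haptophyte's genes, the classifier may treat them as unexpressed and repeat a wrong answer with great consistency.

She should search her proteins against EukProt with unchanged parameters, checking species coverage and whether the two collections draw on the same transcriptomes. She should then rebuild the profiles, apply the same scaling and completeness filter, and show both calls at each station. Any boundary appearing under only one database is unresolved. Comparing the contigs and model features recovered there may explain why.

Matching calls also need scrutiny. Within each bin, she should total transcripts per million by KEGG pathway and set photosynthesis and carbon fixation beside digestion, fatty acid degradation and autophagy. A population labelled heterotrophic that still expresses photosynthesis genes could be mixotrophic.

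Evidence for reversed calls is limited and comes from dinoflagellates, so her map may hold. She can present boundaries that pass both checks as predictions awaiting grazing measurements.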